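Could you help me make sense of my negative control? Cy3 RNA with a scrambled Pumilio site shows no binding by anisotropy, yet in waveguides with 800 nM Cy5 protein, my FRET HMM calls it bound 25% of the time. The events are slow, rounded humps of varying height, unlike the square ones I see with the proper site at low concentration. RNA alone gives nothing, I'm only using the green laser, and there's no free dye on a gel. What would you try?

My best bet is Cy5 protein sticking or aggregating in the waveguides. Green light weakly excites Cy5 directly, raising apparent FRET without lowering Cy3, which fools your HMM.

1. Check whether Cy3 drops as red rises. Real FRET is anticorrelated, whereas background leaves Cy3 unchanged and continues after it bleaches.
2. Reclassify using A × (D − D0)², which stays near zero for sticking. A and D are corrected acceptor and donor intensities, and D0 is that molecule's median unbound donor level. Exclude donor blinks and bleaching, then set one threshold per trace above baseline noise. This can miss low-FRET binding, so verify at 800 nM that scrambled-site events vanish and proper-site events survive.
3. Image 800 nM protein without RNA under the same green illumination. Humps there confirm the source.
4. Spin the protein at 100,000 g for 20 minutes, renew the polyvinylphosphonic acid and PEG passivation, and try 0.1 mg/mL BSA with 0.02% Tween 20.

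If false events persist, drop to 100 to 200 nM labeled protein, topping up with unlabeled and accounting for invisible binding.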